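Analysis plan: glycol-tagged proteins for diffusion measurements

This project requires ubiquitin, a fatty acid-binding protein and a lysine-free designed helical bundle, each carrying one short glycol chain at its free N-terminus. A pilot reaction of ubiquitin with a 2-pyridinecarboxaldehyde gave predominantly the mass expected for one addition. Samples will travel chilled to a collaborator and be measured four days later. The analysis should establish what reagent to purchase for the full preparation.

Purchasing will wait until several 2-pyridinecarboxaldehydes and a triazolecarbaldehyde have been tried on every protein, because selectivity and stability transfer poorly. One addition does not prove terminal attachment, even without lysines, since persistent adducts can form elsewhere. Their frequency is unknown, so we will compare intact spectra before and after 24 hours of cold dialysis. Surviving multiple additions will trigger tandem mass spectrometry of the digested, singly tagged material, or a change of reagent. For each protein, we will select the reagent leaving the most correctly located single tag after four days of chilled dialysis.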